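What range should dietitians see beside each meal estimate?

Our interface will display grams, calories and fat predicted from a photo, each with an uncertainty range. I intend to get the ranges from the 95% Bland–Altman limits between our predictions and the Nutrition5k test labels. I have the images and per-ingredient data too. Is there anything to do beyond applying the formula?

Best answer: Yes, audit the labels first. A tiny share of that test set, below 1%, has weights recorded far too high. For exactly your three outputs, this expands the limits up to tenfold, so dietitians would think the model much less precise than it is.

Check each target's extremes, then look for abnormal ingredient weights and ingredients whose sum disagrees with the dish mass. Use the images to correct gross errors, never the size of the residual alone, and total the mass and nutrients again. Now calculate prediction minus reference, with limits L and U at the mean ∓ 1.96 standard deviations. For a prediction P, the corresponding reference range runs from P − U to P − L.

Is that guaranteed to give the right range? You can count on it to remove the inflation caused by the errors you fix. It is only a partial cleanup, though, since problems such as an ingredient that was never listed will remain. Document both sets of limits and the number of corrections, and build the displayed ranges from the corrected set.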